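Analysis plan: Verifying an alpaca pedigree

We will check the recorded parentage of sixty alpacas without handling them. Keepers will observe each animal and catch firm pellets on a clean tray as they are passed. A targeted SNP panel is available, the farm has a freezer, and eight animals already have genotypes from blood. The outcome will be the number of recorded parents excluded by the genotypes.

Each pellet will immediately be shaken intact in the kit's starting volume of lysis buffer to release surface cells, then discarded. Washes will be frozen promptly at −20°C and extracted directly within one month. We will avoid shaving frozen pellets, which can forfeit more than half the loci needed to exclude parents.

Because this approach rests on koalas alone, we will first verify it in the eight alpacas with blood genotypes. Herd sampling will proceed only if the fraction of loci uncalled is low and the calls agree with blood.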